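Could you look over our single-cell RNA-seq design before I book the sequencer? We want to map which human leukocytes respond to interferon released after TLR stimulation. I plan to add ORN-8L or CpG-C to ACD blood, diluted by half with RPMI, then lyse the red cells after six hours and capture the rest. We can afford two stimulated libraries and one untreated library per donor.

Spend those two libraries on R837 and R848. These small molecules induce interferon in blood handled your way, with added inflammation from R848. Your two oligonucleotides do so in isolated mononuclear cells, but here they will probably give you a map of IL-1/NF-κB activation with little interferon. Not every lab finds this, so check cheaply first. Try all four agonists on blood and mononuclear cells from shared donors, and run qPCR for IFIT1, MX1, IL1B, and IL6. Sequence only conditions that at least double the interferon genes over untreated blood.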